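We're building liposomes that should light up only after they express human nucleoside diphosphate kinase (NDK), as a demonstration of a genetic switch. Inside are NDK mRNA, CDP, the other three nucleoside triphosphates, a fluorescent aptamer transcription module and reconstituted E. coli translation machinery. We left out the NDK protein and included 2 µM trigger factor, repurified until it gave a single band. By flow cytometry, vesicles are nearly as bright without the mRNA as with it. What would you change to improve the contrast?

The 2 µM trigger factor is what catches my eye. At that concentration, a 0.1% impurity gives about 2 nM enzyme, which a single band does not rule out. This chaperone can retain strong E. coli NDK activity through purification that cleans other proteins, so your vesicles may be making CTP from the outset.

Take it out instead of running it down another column, since it is not required for translation. Then screen the other ingredients at double their working concentrations with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C. Read the ATP fluorometrically, with CTP-free controls to account for myokinase.

Put all the tagged proteins you keep through two stringent affinity steps. Your ribosomes need two washes with 0.33 M KCl and 1% Triton X-100. Remove that detergent thoroughly by three tenfold dilutions and reconcentrations on a 30 kDa filter, as it would also damage liposomes.

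Before encapsulating, confirm in bulk that fluorescence requires the mRNA. Check protein output too, because the lower background may cost you some translation yield.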